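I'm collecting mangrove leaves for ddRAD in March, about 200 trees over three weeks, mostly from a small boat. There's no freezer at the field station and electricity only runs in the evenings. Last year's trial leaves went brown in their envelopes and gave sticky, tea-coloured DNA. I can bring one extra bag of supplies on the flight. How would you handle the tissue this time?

I'd fill that bag with silica gel and start drying the leaves on the boat. Last year's probably dried too slowly, letting phenolics oxidise and bind the DNA, while polysaccharides made it sticky.

- Pick young, fully expanded, healthy leaves and wipe off salt and water. Tear about 1 g into fingernail-sized pieces, leaving out the midrib.
- Put these in a pencil-labelled tea bag inside a zip bag with 30 g of fine silica, including some orange indicator beads. Bring about 10 kg to cover replacements, and fill the bags before travelling.
- Keep everything shaded in an airtight box and replace spent silica each evening. Pieces should snap within 24 to 48 hours. If they still bend, use less leaf.
- For thick, succulent leaves, also put thin strips in screw-cap tubes of saturated salt with 2% CTAB. This backup keeps for weeks without refrigeration.

Back home, grind 20 mg of dry tissue and give it two or three sorbitol washes to remove the slime. Then extract with CTAB containing 1.4 to 2 M NaCl, 2% PVP and 1% mercaptoethanol.

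Try that extraction and a test digest before March, ideally on freshly dried leaves of your species, since DNA can look clean and still refuse to cut.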